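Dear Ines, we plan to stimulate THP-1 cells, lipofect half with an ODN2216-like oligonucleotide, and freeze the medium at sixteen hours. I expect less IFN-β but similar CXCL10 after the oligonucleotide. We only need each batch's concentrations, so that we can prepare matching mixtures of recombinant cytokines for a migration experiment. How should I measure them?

One protein holding steady while another falls often tempts people to declare the cells healthy. That fails when the steady protein is exempt from a general stoppage. In monocytes given this DNA, CXCL10 can keep being translated while interferon and bulk protein synthesis collapse, so any claim about the cells would require measuring translation.

Your cells may well suffer that shutdown, but you are asking only what the frozen medium contains. A nanogram of CXCL10 calls for the same addition to your mixture whether its producers were thriving or dying.

Use an ordinary sandwich ELISA for each cytokine. Spin out the cells before freezing, dilute the standards in culture medium, and run duplicates at two or three dilutions. Make up your mixtures from the readings that fall within the standard curves.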